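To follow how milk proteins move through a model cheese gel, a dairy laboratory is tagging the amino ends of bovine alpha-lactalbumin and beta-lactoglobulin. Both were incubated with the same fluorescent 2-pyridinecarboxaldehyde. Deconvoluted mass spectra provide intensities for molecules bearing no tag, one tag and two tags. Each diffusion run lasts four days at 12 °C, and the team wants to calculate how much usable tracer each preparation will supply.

Test several reagents on each protein, and rank them by correctly placed single tag on day four. The reason follows from how the peaks arise.

Suppose, for illustration, that the terminus is occupied with probability a and another site independently with probability b. The one-tag intensity divided by all intensities is then a(1 − b) + b(1 − a), and the two-tag fraction is ab. Only a(1 − b) is the desired tracer. Swapping a and b leaves the spectrum unchanged, so mass cannot establish position.

Adducts can also reverse. If a falls faster than b, the one-tag peak becomes increasingly misplaced. Both probabilities and their decay depend on the protein–reagent pair, so neither milk protein can stand in for the other.

Accordingly, try different pyridinecarboxaldehydes and a triazolecarbaldehyde, collecting spectra before and after 24 hours of cold dialysis. Surviving double tags mean b exceeds zero, so map the one-tag material by digestion and tandem mass spectrometry or change reagent. How often this happens is not established. Continue dialysis for four days at 12 °C, preventing reattachment, and compare what remains.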